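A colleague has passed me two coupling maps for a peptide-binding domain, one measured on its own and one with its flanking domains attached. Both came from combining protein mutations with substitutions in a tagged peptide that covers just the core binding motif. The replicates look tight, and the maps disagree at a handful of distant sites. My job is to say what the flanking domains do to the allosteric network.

So far I only know how these constructs differ with one minimal ligand. A longer one might bind just as tightly yet lose those distant couplings, even ones reproduced at another ligand position. Nobody can tell me how common that is, so checking belongs in this job. I'll add native flanking sequence to the peptide and redo the same cycles in both constructs, including a few quiet sites. Then I'll compare multidomain minus isolated couplings across peptides, allowing for error. Only lasting differences earn a mechanism. I'll describe the others as ligand-specific.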